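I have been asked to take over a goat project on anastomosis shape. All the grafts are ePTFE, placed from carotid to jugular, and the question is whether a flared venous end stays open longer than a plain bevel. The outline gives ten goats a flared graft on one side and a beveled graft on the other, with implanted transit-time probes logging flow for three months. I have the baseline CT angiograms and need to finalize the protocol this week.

Whichever shape wins, this outline puts an anastomosis on both jugulars. Ordinary ePTFE provokes venous stenosis, and I can't count on a flare to prevent it. If both veins narrow, which can take only about four weeks, a goat could be lost to brain edema while its probes still report flow.

First, I'll change to one graft per animal. That matters more than anything else here. The other jugular stays untouched, or gets a sham operation if we need a surgical control.

Second, I'll randomize shape and side, with five goats per shape and the sides as balanced as possible. That only shows feasibility, so ranking the shapes means requesting more animals.

Third, if pairing proves unavoidable, I want neurological humane endpoints signed off and a small lead cohort observed for longer than four weeks. Enrollment is n/(1 − p). Taking one third as a placeholder for the loss fraction p, ten finishers require fifteen goats.

Fourth, the probes can't show me the veins, so I'll add weekly imaging of the grafts and both outflows. Narrowing on both sides means calling the vet promptly and checking more often, however lively the goat. The barn staff must treat head swelling, dullness, head pressing, ataxia, blindness and seizures as emergencies.

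Fifth, I'll section each venous anastomosis and outflow vein before blaming a clot, since neointimal hyperplasia can close a graft without one. Any early death gets a brain examination.

Finally, I'll recalculate patency over every graft implanted. Goats lost to stenosis aren't random dropouts, and survivors alone would look too good.

These are reasoned precautions built on little evidence, and not every lab sees the problem. I'll check it against our own scans and necropsies and revise p accordingly. I should still expect stenosis on the grafted side.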